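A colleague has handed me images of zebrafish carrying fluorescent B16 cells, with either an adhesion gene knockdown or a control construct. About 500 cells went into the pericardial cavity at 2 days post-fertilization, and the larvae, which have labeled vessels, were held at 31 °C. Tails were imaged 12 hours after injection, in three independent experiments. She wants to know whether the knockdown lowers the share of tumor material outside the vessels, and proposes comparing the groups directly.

These images arise when injected cells enter the circulation, lodge in the tail, and either remain inside a vessel or cross its wall. Each picture records how far that process has gone.

When would one time point mislead me? It would if I were inferring growth over several days, particularly in yolk, where burden can rise, stay level, or decline although the cells do well elsewhere. B16 in yolk can about double and then drop suddenly at 5 to 6 days post-fertilization, a loss that dexamethasone prevents and that probably involves the host's immunity. That behavior differs between labs, so anyone measuring growth should check it with two sites and daily images.

These fish were imaged at 12 hours. They were only about two and a half days old, the cells had had little time to divide, and the age of that drop was days away. There is no rise and fall for this endpoint to conceal, and no yolk graft is involved. Her direct comparison is right, so I'll go ahead.

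1. I'll mask the group labels and apply the same image quality criteria to every larva.
2. I'll outline the same tail region in each image and segment the tumor and vessel channels using fixed rules.
3. I'll divide tumor area outside vessels by total tumor area in that region. This allows for differences in how much material reached the tail. Larvae with no tail signal have no defined fraction, so I'll list their numbers by group.
4. I'll inspect the outlines against the raw images, especially where cells touch a vessel wall.
5. I'll plot one value per larva and estimate the knockdown-minus-control difference with a confidence interval, treating experiment as a blocking factor.

I'll report the answer as the effect on extravasation at 12 hours. The images she already has are sufficient for that question.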